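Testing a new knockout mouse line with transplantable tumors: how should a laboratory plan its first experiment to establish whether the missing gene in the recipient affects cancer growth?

Compare knockouts with wild-type littermates from heterozygous crosses, using one well-behaved syngeneic tumor line. Littermates control for background and microbiome differences that purchased controls introduce. On C57BL/6, MC38 is a good start if you suspect an immune effect, while B16-F10 offers a poorly immunogenic alternative. On BALB/c, use CT26. A mixed background needs backcrossing first, because rejection can mimic a phenotype.

Confirm take in about five wild-type mice using mycoplasma-free cells without foreign reporters. Then use 12 to 15 mice per genotype, aged 8 to 12 weeks and balanced for sex, enough to detect a difference of roughly 1.1 to 1.2 standard deviations. For MC38, inject 500,000 cells subcutaneously in 100 µL PBS, from one preparation and in random order.

If you choose a breast line, include separate flank and mammary fat pad groups of females and test the genotype-by-site interaction, because a host effect can show at either site alone. This is less certain for other tumors, but try a second site before concluding that the gene has no effect.

Measure three times weekly, blind to genotype, with size and welfare endpoints agreed beforehand. Compare growth rates using a mixed model on log volume, and report take separately. Collect tumors, spleens and draining nodes on the same day for histology and flow cytometry.

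Check whether the tumor expresses the missing gene, because a knockout host may treat that protein as foreign. If tumors are rejected, deleting the gene from the cells tests that explanation.

Repeat any difference in a new cohort and a second line before using bone marrow chimeras or conditional knockouts to locate it.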